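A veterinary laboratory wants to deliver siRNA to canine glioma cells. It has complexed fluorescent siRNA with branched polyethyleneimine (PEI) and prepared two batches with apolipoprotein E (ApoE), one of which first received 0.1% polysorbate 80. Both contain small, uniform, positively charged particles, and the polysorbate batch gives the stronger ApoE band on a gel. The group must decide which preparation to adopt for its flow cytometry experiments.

Choosing the stronger band could select particles that barely enter cells. Polysorbate 80 anchors ApoE on solid nanoparticles, but it can reduce uptake of electrostatic polyplexes to that of free siRNA while size and charge look normal. Lowering the dose is no dependable fix, since that can destabilize PEI complexes.

Prepare the particles without surfactant. Combine PEI and siRNA near N/P 7 in 10 mM HEPES, pH 7.2, and wait 30 minutes. Add ApoE at a starting concentration of 12.5 µg/mL for one hour at room temperature. Give cells 50 pmol siRNA per well of a 24-well plate for 24 hours without serum, then quench surface fluorescence with trypan blue before cytometry. Include free siRNA and volume-matched uncoated polyplexes, and let uptake and knockdown decide.

Expect only a slight improvement with PEI. A hydrophobic polymer can hold more ApoE and gain more. The evidence covers few materials and one cell line, so check the canine cells by testing polysorbate-treated polyplexes without ApoE.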